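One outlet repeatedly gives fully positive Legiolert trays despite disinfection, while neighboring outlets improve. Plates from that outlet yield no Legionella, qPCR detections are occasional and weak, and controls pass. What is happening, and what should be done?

Most likely another organism has colonized that outlet and is causing false positives. Some bacteria, including Pseudomonas aeruginosa and Pseudoxanthomonas indica, can trigger Legiolert, and enough L. pneumophila to fill every well should give consistent qPCR detections. Routine controls wouldn't reveal this. Less likely, Legionella is present but hidden by plate overgrowth and PCR inhibition.

Test the positive wells directly before discarding the trays. In a biosafety cabinet, draw liquid from about ten per tray, randomly chosen from both sizes, run L. pneumophila qPCR neat and diluted tenfold with an inhibition control, and streak onto GVPC, BCYE and blood agar. Growth on blood agar within a day or two, with negative or weak uninhibited PCR, points to an interfering organism. Identify it by MALDI-TOF or 16S sequencing and check that the isolate turns fresh Legiolert positive. Strong PCR signals or cysteine-dependent colonies point to real Legionella, in which case repeat the water plates with acid or heat pretreatment.

If only some wells confirm, test the rest and recalculate the MPN from confirmed wells, or report the tray as unquantifiable. Check the neighboring outlets' positive trays too before judging the disinfection, since one outlet can give true positives while another gives false ones.

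Either way, persistence at one outlet suggests a local biofilm that disinfectant isn't reaching. Compare first-draw and flushed samples, replace the aerator and flexible hoses, service any mixing valve, and look for a dead leg. Replace the faucet if that fails.

Until this is resolved, restrict the outlet or fit a point-of-use filter, especially if users are vulnerable, since Pseudomonas matters too and the weak detections leave low-level Legionella possible. Report the earlier trays as unconfirmed and monitor that outlet by plate culture and qPCR.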